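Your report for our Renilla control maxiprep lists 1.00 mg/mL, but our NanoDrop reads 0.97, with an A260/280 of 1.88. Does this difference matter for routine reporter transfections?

No, that difference doesn't matter for routine reporter transfections. A 3% gap is within normal variation between instruments, and an A260/280 of 1.88 is what you'd expect for clean plasmid DNA. Since every well gets the same amount of Renilla plasmid, any small offset cancels when you calculate fold changes. Go ahead and use 1.00 mg/mL for your dilutions.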